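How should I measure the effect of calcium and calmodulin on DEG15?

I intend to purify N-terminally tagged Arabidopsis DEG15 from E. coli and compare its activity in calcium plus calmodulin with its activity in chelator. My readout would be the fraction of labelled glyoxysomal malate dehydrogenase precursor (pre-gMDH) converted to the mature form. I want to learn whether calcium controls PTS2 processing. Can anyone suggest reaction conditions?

Best answer: You could end up declaring PTS2 processing calcium-independent without having measured it. According to existing reports, your kind of preparation cuts pre-gMDH with or without calcium and calmodulin, yet matures neither thiolase nor citrate synthase, and an unrelated protease makes the same gMDH cut. General proteolysis is the probable explanation, though that is not settled.

Use all three precursors. Label them with 35S in reticulocyte lysate and clear for 20 min at 50,000 × g. Mix 10 µL substrate with 10 µL enzyme in either 2 mM Ca2+ plus calmodulin or 2.5 mM EDTA/EGTA, choosing your own enzyme and calmodulin concentrations. Include buffer-only and inactive-enzyme tubes. Incubate at 30 °C for 3 h or overnight, then run SDS-PAGE.

If only gMDH shifts, check that the others are cleavable using non-denatured wild-type and deg15 cotyledon extracts. Cleavage by wild type alone means your enzyme is deficient or missing a plant factor, so try another source. Without that contrast you cannot judge the batch and should work in plants.

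Start the calcium comparison proper once a batch matures all three with clean controls.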